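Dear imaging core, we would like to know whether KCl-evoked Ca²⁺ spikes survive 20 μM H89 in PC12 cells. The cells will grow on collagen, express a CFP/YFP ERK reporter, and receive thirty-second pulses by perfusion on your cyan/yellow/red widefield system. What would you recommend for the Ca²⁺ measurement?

Dear colleagues, you need to tell a diminished response from a missing one. A probe suited to full-sized responses may return the same baseline for both, so sensitivity has to guide the choice.

RCaMP would fit your spare channel, but could make partial inhibition look total. In KCl-pulsed MIN6 cells it can lose all response under H89 even though spikes remain, probably owing to its Kd of around 1 μM. We don't know whether PC12 cells behave likewise, so we suggest testing that directly.

Please bring one batch expressing RCaMP with your reporter, and another expressing RCaMP with YC-Nano50 (Kd about 50 nM). The second must lack the reporter, because YC-Nano50 occupies cyan and yellow. We will pulse both identically, with and without H89, including it beforehand and in every wash for treated dishes. After checking that both indicators follow untreated pulses, we will judge spike survival from reversible YC-Nano50 rises larger than those caused by switching buffer alone.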